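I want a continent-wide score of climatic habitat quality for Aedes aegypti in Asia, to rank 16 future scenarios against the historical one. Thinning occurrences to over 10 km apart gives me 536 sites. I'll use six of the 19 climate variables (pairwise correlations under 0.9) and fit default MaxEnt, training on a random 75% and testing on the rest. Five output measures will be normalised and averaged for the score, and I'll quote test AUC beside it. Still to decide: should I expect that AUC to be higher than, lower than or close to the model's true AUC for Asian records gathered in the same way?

If the quoted AUC proved misleading despite a clean test, the step to revisit would be the random split. Thinning to 10 km leaves neighbouring sites with similar climates, and both subsets share the same collecting bias. That can flatter performance in unsurveyed regions or future climates. Here, however, the target is Asian records gathered in the same way. Those would share that bias and lie similarly near the training sites, so the random holdout represents them well.

Overfitting to one split is another possibility. About 402 training sites for six predictors, with default regularisation, leave limited room for it, and fitting noise would raise training AUC without systematically raising test AUC. The 134 test sites give a sampling error of roughly 0.01 to 0.03, in either direction. Appreciable optimism would require selecting the model or split by its test result, which is not planned.

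The test AUC should therefore be close to the true AUC for similarly gathered and thinned records against the same background, probably within a few hundredths. It can be quoted as present-day discrimination between presences and background, while the accuracy of the future rankings remains a separate question.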